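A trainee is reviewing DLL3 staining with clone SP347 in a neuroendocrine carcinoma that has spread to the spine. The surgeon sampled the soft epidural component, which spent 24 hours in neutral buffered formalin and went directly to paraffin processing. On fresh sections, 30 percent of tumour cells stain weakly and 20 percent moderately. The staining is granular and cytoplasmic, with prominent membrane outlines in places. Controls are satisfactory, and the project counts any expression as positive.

**Question 1. When would membrane staining in a spinal metastasis be suspect?**

It would be suspect if it were the only staining after prolonged decalcification in formic/hydrochloric acid. Exposure for 24 to 48 hours can weaken real SP347 staining and create membrane staining on negative cells. The evidence comes only from cell lines, but it justifies reporting such specimens as indeterminate and testing other tissue.

**Question 2. Does that concern apply to this specimen?**

It does not, because the tissue went directly from formalin to paraffin processing and never met a decalcifier. The risk comes from the treatment, so a spinal origin alone is no reason for doubt. Granular cytoplasmic staining is the expected pattern, and membrane staining can accompany it in routinely processed tumours.

**Question 3. How should the trainee score and report it?**

The trainee should score it normally. The H-score is 1 × percent weak + 2 × percent moderate + 3 × percent strong, which gives 30 + 40 + 0 = 70 out of 300. The report should read DLL3-positive and describe both compartments. No additional specimen is needed.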